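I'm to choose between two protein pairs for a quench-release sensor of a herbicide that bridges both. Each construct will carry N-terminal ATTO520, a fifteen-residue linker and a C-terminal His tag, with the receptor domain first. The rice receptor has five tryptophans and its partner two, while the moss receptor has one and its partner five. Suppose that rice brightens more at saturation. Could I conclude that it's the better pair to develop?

The layouts look matched, but they are matched by the domains' names, and the readout depends on their composition. When a signal arises from close contact, a uniform assembly rule can put the active ingredient within reach in one candidate and far away in another. The comparison then mixes the quality of the parts with their placement.

My dye would sit beside five tryptophans in the rice chain and one in the moss chain. Rapamycin sensors respond better with the richer domain first, probably because it quenches the dye more readily. If that carries over, I'm handicapping moss. A win for rice would rank these two constructs, but could lead me to drop the better pair.

Nor should I even things up with a linker dye, as one might in an antibody sensor. It can reduce the response, possibly through quenching between dyes that binding never relieves, and only relieved quenching counts.

So each candidate starts with one N-terminal ATTO520, about eight flexible residues, and its own tryptophan-rich domain. That means receptor first for rice and partner first for moss. Counts don't guarantee accessibility, so I'll inspect any structures and make the opposite orders too. Then I'll measure saturated over ligand-free fluorescence, with solvent controls, and compare each pair's best single-dye version.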